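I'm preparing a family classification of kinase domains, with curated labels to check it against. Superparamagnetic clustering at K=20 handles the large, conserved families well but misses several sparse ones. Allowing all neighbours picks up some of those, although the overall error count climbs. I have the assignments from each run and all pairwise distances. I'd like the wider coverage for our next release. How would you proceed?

First locate the errors by scoring domains common to both classifications apart from those entering or leaving. The newcomers may be mostly correct, with most of the rise coming from established families that acquired extra links.

To protect those families, work upward through K=2, 6, 20, 64 and all neighbours. After each temperature scan, make the clusters that melt without subdividing permanent. Carry forward only unassigned domains and, from each cluster, the member closest overall to the others. Score that member by its first placement, and halt when additions fall below your release standard.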